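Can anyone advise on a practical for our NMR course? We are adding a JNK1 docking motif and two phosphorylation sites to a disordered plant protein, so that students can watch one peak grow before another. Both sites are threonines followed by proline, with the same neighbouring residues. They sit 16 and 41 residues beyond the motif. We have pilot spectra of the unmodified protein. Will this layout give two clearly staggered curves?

Make the site you want first a serine, and leave the other as threonine. Your present curves will probably almost overlap, because spacing has little influence on JNK1 across approximately 13 to 43 downstream residues. Serine generally reacts faster, and your shared flanks stop neighbouring sequence from masking that preference. Avoid delaying a site by placing it before the motif, where it may not finish. Experience varies between labs and few scaffolds have been tested, so rehearse the reaction and compare the two fitted rate constants before teaching with it.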